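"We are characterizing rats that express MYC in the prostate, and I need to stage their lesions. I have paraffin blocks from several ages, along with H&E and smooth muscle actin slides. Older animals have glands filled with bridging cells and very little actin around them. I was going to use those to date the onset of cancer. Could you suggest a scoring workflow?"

Actin-poor glands can arise when the muscle sheath disappears ahead of the basal cell layer. In MYC-driven mouse prostate, this often happens in cribriform lesions that are still pre-invasive. If your rats behave similarly, actin alone will date cancer too early.

Cut consecutive sections for H&E, actin, and keratin 5 or p63, and make sure benign glands show basal staining. Wherever actin is missing, search the border for flattened basal cells. Bridged glands that retain some and stay out of the stroma are cribriform prostatic intraepithelial neoplasia (PIN). Reserve unequivocal carcinoma for glands infiltrating stroma or fat with no basal staining, verified at a second level.

List small buds entering stroma separately as apparent microinvasion, noting any basal cells. In mice these emerge from cribriform lesions and look less atypical than PIN, so do not insist on prominent nucleoli.

These criteria rest on descriptions of FVB mice and need revalidating in rats. Read a pilot batch with and without the basal stain, see how many calls change, and then settle your rules.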